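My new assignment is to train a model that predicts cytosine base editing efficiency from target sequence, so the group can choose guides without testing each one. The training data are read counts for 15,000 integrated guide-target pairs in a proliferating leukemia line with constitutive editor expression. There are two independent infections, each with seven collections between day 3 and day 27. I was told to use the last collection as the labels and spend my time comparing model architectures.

The labels need attention before the architecture does. Using the endpoint assumes that permanent edits must keep accumulating in the reads. Yet after some three weeks, these cultures can show less editing and poorer replication even at ample coverage, plausibly because low-activity cells expand faster. Any model trained on such labels would inherit the underestimates and the noise.

So I will first filter to guides with at least 100 reads per compared sample, then chart mean C-to-T editing at positions 4–8 against time, with correlations between infections and between days. I am looking for an unbroken stretch of high editing and close agreement. Days 10–17 are my first guess, but support for them comes from just one cell line, so the chart decides. Late collections go in only if they remain stable.

Each label will be edited reads summed over that stretch, divided by total reads summed likewise, per guide, position and infection. Once correlation and mean squared difference show that the infections agree, I will merge them. I also need early guide-target pairing data, so I can divide by the correctly paired fraction and avoid teaching the model that recombined constructs are poor guides. Then I can start training.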